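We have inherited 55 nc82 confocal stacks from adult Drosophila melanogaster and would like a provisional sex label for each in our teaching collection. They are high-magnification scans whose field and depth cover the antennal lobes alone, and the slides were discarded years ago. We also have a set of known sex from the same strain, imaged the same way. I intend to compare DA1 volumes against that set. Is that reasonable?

A confocal stack records only the tissue within the chosen field and depth. When that includes the protocerebrum, relying on DA1 wastes the stronger evidence in the male-enlarged arch, ring and lateral junction. Your scans contain only antennal lobes, so nothing better is being overlooked and your plan is right. Measure DA1 relative to lobe volume, choose a cutoff from the labeled set, and call larger values male. Estimate the error rate on labeled brains withheld from that choice, and mark borderline cases as uncertain.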